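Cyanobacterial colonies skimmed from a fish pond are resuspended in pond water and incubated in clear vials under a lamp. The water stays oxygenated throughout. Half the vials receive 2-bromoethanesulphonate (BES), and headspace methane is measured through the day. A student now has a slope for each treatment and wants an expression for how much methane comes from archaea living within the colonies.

Calling the difference between slopes archaeal production could underestimate it, erase it or make it negative. The reason appears when we write out what each vial contains.

Let M be methanogenesis and N the net rate of everything else, including oxidation. Then:

control rate = M + N

BES removes a fraction e of M. It can also provoke extra net production, S, which in lake water sometimes dwarfs the control rate. Photosynthetic bacteria are suspected, though only from correlation. Allowing for this gives:

BES rate = (1 − e)M + N + S

Subtracting and rearranging yields:

M = (control rate − BES rate + S) / e

Even with perfect inhibition, equal slopes imply only M = S, and S is unmeasured. More replicates cannot supply it.

The student should therefore assay untreated colonies for mcrA and methanogen 16S rRNA genes and transcripts at both ends of the incubation. A sensitive negative supports a small role. Expression plus a drop under BES supports some role of undetermined size. The slopes alone give only the net BES effect.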